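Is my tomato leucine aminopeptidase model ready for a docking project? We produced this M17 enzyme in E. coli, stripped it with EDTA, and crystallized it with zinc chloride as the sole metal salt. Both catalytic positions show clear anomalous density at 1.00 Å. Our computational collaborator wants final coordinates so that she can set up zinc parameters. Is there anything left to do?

Confirm the element first. Manganese from the host can persist at both positions despite your treatment, though how often is unknown, and it also produces anomalous density at 1.00 Å. Take a fluorescence spectrum of a back-soaked crystal (Mn emits at 5.90 keV, Zn at 8.64 keV). Then measure that crystal on either side of the zinc edge, at 0.98 and 1.305 Å. At the longer wavelength, zinc's anomalous peaks shrink to roughly a fifth, whereas manganese's grow about 1.6-fold. Other metals' peaks grow too, so let fluorescence name the occupant before you finalize the coordinates.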